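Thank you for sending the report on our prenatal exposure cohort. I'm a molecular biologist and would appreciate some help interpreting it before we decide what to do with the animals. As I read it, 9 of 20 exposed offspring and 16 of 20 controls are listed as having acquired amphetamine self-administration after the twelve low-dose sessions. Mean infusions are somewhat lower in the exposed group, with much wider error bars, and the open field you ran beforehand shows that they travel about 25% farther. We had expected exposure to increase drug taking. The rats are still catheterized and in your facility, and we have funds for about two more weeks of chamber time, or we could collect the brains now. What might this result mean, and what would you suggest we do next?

I'd keep the rats and use the two weeks, because this result doesn't yet show that exposure reduces drug taking. "Acquired" only means that a rat passed a cutoff, typically a minimum infusion count plus a preference for the drug lever over an inactive one. The difference is also borderline (p is about 0.05), and weaker if littermates were counted as independent.

I see three main possibilities:

- The cutoff may be misclassifying exposed rats. More active animals often press both levers and can fail a preference rule despite taking plenty of drug. When infusions are cheap, indiscriminate pressing earns enough, so a preference may appear only when they cost more. Given the open field result, I'd check this first.
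- Some exposed rats may be more sensitive to amphetamine. Rats regulate their intake, so those getting more effect per infusion can take fewer, which would fit your hypothesis.
- Some may be less sensitive or slower to learn, leaving this low dose below their threshold. A mix of responders and nonresponders would explain the wide error bars.

The first step costs no chamber time: we should plot each rat's daily infusions and both lever counts, and see which part of the criterion it failed. Good intake with heavy inactive pressing suggests misclassification, few but evenly spaced infusions suggest greater sensitivity, and sparse, indiscriminate pressing suggests true failure to acquire. Intake is best judged against saline controls from each group, if available, since activity alone earns infusions.

After confirming that the catheters work, I'd run all the rats, including nonacquirers. Spend four days raising the requirement to three and then five presses per infusion, which filters out accidental presses. We should agree beforehand that rats with good training intake count as late acquirers if they reach a 2:1 lever preference over the last three days, and report acquisition with and without them. This may not happen with amphetamine, but a closing gap would suggest that exposure delayed lever discrimination. Then test saline and about one third, one and three times the training dose for two sessions each, in counterbalanced order. A curve shifted left means greater sensitivity, one shifted right means less, and a flattened one suggests weaker reinforcement.

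We can then collect brains at a fixed interval after a final common dose. They already reflect unequal amphetamine intake, so waiting costs little. Use intake as a covariate, and drug-naive littermates, if available, to isolate the prenatal molecular effect.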